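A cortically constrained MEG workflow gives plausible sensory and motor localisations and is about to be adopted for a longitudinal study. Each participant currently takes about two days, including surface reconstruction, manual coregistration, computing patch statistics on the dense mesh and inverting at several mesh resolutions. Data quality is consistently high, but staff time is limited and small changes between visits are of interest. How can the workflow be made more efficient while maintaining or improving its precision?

Build each participant's anatomical model once, and put the effort saved into reproducible head positioning. With consistently good data, coregistration error and head movement are likely to limit sensitivity to change more than mesh detail does.

Run surface reconstruction as an unattended batch job with a brief visual check, then reuse the mesh at every visit. If anatomy may change, as in development or atrophy, use FreeSurfer's longitudinal stream with a within-person template.

For positioning, I would use individual foam head-casts with built-in fiducial coil recesses. They take some initial work, but can bring repositioning error to around a millimetre and largely remove manual coregistration. For growing children or anyone who cannot tolerate a cast, use an optical face scan with automated surface matching. Keep continuous head tracking either way, and recompute the forward model for each visit.

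Replace the dense patch statistics, if they only supply orientations, with vectors linking corresponding white and pial vertices. On a white mesh of about 30,000 vertices, patch averaging generally turns the normals too little for MEG to detect. Link vectors turn them further, are almost free to compute and can improve the fit of evoked responses when SNR is high and the head is still. Decimate one surface and keep the same vertices on the other to preserve the pairing. If you need patch areas too, compute them once and cache them.

Choose one mesh resolution in a pilot and drop the routine sweep. Around 10,000 to 20,000 vertices in total is usually adequate for regional amplitudes and latencies, with denser meshes mainly useful for laminar questions. Patch averaging may matter more on coarser meshes, so compare its model evidence with that of link vectors at your chosen resolution. Extract outcomes from fixed, individually defined regions, which are generally steadier than peak locations.

Before adopting the changes, scan five to ten people twice, a few days apart, and run both workflows. Compare hands-on time and test-retest error, since plausible localisations do not establish repeatability. The smallest detectable individual change is about 2.8 times the within-person standard deviation. Keep each shortcut that leaves this no worse, then freeze the software versions and settings for the study.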